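X-ray absorption is used to establish a metal's oxidation state from the energy of a peak. In certain divalent lanthanide complexes, however, the extra electron occupies a diffuse orbital and hardly moves that peak, so intact samples look oxidized. An addition need not shift a measurement as expected.

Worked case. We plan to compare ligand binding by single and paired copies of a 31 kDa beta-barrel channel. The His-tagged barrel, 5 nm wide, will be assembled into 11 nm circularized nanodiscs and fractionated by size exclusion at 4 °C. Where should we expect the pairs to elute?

Here too, composition is being inferred from position on one axis, where different species can coincide. The second barrel corresponds to the extra electron, and elution volume to peak energy. But whereas the electron merely has little effect, the barrel probably removes something. Within a belt of fixed length, it displaces roughly 65 lipids, or 45 kDa, while adding only 31 kDa. Calling the earlier peak "paired" would swap the two binding curves.

For this channel, expect two-copy discs in the later peak, at about the same volume as one-copy discs made with a 9 nm scaffold. Collect the peaks separately and count barrels in cryo-EM class averages from each. Before measuring binding, cross-check by calibrated gel densitometry, taking copies per disc as twice the molar ratio of channel to scaffold.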